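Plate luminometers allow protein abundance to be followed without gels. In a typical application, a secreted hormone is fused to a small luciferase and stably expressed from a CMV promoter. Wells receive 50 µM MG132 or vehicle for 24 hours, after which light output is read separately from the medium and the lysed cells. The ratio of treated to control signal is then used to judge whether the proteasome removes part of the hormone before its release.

Light output, like band intensity, depends on synthesis as well as removal. Cellular protein at steady state approximates P = t × m / (d + s), where m is transcript abundance and t, d and s are rate constants for translation, degradation and secretion. A constitutive promoter does not fix m. After lengthy exposure to concentrated MG132, the transcript can decline and the fusion protein can fall severalfold in both compartments, even if it is a proteasome substrate.

The essential addition is an RNA measurement for each condition read on the luminometer.

1. Lay out a pilot plate covering 1–10 µM and 2–8 hours, with matched vehicle. Select the mildest exposure that increases polyubiquitin while maintaining viability and transgene mRNA. Improve detection before lengthening treatment.
2. Extract RNA from sister wells. Because construct DNA amplifies, use DNase and reactions without reverse transcriptase. Verify that reference genes are stable at equal RNA input, and express the change as 2^(−ΔΔCt).
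3. Read medium and lysate, and blot the insoluble pellet, since aggregated fusion protein may emit little light.
4. Place the protein and RNA fold changes side by side. Increased protein with unchanged RNA is consistent with stabilisation. A decline in both neither demonstrates nor rules out proteasomal degradation, and calls for a short chase.
5. Test an unrelated reporter in the same vector. A parallel loss of its mRNA suggests a promoter-level or global effect. Any proposed role for NF-κB requires examining IκBα and nuclear p65, because its mRNA does not report activity.
6. Confirm with epoxomicin. Slower protein loss under both inhibitors in viable cells supports the proteasomal route.

These steps are precautions and have not been validated as a remedy. The reversal rests on narrow evidence that does not exclude toxicity, and MG132 increases CMV-driven expression in some systems. The sister wells establish which way a particular line responds.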